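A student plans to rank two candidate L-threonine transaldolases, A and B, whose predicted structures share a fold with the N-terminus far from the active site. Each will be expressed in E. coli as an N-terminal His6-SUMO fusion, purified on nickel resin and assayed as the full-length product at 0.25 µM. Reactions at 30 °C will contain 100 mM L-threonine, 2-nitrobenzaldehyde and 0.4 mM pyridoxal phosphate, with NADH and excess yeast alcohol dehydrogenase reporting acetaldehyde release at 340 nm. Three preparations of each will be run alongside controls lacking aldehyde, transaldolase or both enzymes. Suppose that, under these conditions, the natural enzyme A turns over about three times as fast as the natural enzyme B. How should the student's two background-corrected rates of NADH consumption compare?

I first wonder whether the retained His6-SUMO could distort the comparison. To erase a threefold lead, it would have to cut A's activity by about two thirds relative to B's. SUMO folds independently, usually helps solubility, and sits far from the active site on the same fold in both proteins, so such a selective penalty seems unlikely. Nickel purification could leave some enzyme without cofactor, but 0.4 mM pyridoxal phosphate should replenish it.

Next I ask what else 2-nitrobenzaldehyde does. It absorbs at 340 nm and is light-sensitive, but brief readings should convert little of it, and the control without enzymes would show any drift. Could the dehydrogenase reduce it directly? The yeast enzyme strongly prefers small aliphatic aldehydes, and the control without transaldolase measures that background. Threonine and pyridoxal phosphate might also release a little acetaldehyde on their own, which the same control covers.

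With excess dehydrogenase, each acetaldehyde released consumes one NADH, and both transaldolases are at the same molar concentration. I therefore expect A's background-corrected initial rate of NADH consumption to be about three times B's, giving the correct ranking.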